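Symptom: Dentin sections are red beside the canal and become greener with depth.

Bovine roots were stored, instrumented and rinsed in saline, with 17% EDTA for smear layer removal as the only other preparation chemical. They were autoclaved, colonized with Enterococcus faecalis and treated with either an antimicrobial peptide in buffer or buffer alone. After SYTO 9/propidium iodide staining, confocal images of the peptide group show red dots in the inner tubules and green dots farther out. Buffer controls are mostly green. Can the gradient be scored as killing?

Yes, score it in the usual way. A red gradient is suspect when dentin has been exposed to sodium hypochlorite, whether during storage, preparation or treatment. Hypochlorite degrades collagen, EDTA worsens that erosion, and the damaged matrix can stain red with no bacteria present. These roots never met hypochlorite. EDTA on its own is the appropriate way to open tubules for this stain, so its use is no reason to discount the signal. A peptide diffusing outward from the canal would be expected to act most strongly on the nearest cells.

Keep laser power, gain and thresholds constant across groups. Divide the dentin into bands by distance from the canal, and calculate red/(red + green) in each band. Compare peptide with buffer at matching depths and root levels, accounting for multiple sections from the same tooth. Your routine controls are sufficient, and no additional matrix correction is needed. Report the rise in red fraction as killing judged by membrane damage, as you would for any assay with these dyes.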